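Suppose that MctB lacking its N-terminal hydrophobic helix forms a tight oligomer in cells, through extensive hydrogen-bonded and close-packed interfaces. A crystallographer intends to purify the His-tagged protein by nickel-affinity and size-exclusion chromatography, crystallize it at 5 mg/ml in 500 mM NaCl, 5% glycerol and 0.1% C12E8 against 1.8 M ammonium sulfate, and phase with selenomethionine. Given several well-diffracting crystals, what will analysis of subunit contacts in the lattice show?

Let's put the cell on one side and the crystal on the other, and ask which differences could change the assembly. The membrane helix is absent from both, so that cancels. The crystal adds detergent, high salt and lattice packing.

We have C12E8 at about 2 mM, roughly twenty times its critical micelle concentration, so micelles are present. To split the oligomer, they would have to outcompete extensive hydrogen-bonded, close-packed interfaces. A mild nonionic detergent mainly coats exposed hydrophobic patches and is very unlikely to do that or unfold the subunits. Our protein is also at roughly 0.15 mM, far above the dissociation constant of a tight complex, and ammonium sulfate generally favours folding and burial of surfaces. Selenomethionine rarely disturbs such packing.

Lattice packing doesn't cancel, since every crystal contains contacts absent from the cell. But those usually bury only a few hundred square ångströms per subunit, whereas an interface like ours should bury roughly a thousand or more, so we should be able to tell them apart.

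We therefore expect the lattice to show the same oligomer that forms in cells, with large, complementary, hydrogen-bonded interfaces standing out from small packing contacts and recurring in any different crystal forms. We must apply crystallographic symmetry when analysing them, because the asymmetric unit may hold only part of the assembly. The facts given don't fix the subunit number, but it should agree with the protein mass measured in solution by size exclusion with light scattering, allowing for bound detergent.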